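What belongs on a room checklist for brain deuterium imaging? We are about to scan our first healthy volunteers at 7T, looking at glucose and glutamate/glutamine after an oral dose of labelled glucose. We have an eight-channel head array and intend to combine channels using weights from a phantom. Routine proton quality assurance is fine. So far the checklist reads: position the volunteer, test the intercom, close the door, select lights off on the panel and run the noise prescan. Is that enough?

Deuterium metabolite peaks sit close to the noise floor at about 46 MHz, where interference can cost you sensitivity without ever marking a proton image. The item I would change is therefore "lights off on the panel". That command may leave the lighting drivers energised, so plan on switching off the circuit breaker until you have shown it to be unnecessary. Finding no difference between panel-on and panel-off would not show that, because the drivers could be contributing to each.

To commission the room, get your building staff to locate and mark the lighting breaker, which may sit in the technical room. Agree that operators can use it without losing emergency lighting, ventilation, the oxygen monitor or the intercom.

Next, collect receive-only deuterium data from the phantom behind a closed RF door, using one gain and bandwidth throughout. Interleave repeats of panel-on, panel-off and breaker-off to control for drift. Review per-channel spectra and standard deviations, plus the covariance matrix. For each state, compute R = SD(state) / SD(breaker off). Relative SNR is 1/R and relative scan time is R². For instance, R = 1.3 would stretch a ten-minute map to about seventeen minutes.

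Unless panel-off matches the reference, your checklist becomes:

1. Position the volunteer, tell them the room will go dark and close the RF door.
2. Turn off the marked breaker, whatever the lamps are doing.
3. Confirm that you can monitor the volunteer.
4. Compare a brief noise scan with a breaker-off reference under comparable loading. Investigate other powered equipment and the door seal if it is noisier.
5. Acquire everything with the breaker off, then restore it before fetching the volunteer.

Scan the weighting phantom and all noise prescans in that same state, as your weights presume similar covariance in phantom and head.

The procedure originated at a single facility, and no typical improvement is known. If isolation changes nothing repeatably, keep your panel step. Retest after any lighting work.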